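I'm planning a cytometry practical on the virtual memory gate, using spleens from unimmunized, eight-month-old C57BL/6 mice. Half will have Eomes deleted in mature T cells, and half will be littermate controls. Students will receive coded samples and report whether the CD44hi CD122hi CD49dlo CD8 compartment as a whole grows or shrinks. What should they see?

Best answer: Comparing genotypes through one gate can mislead if it holds two populations that respond differently and you attribute the total to one. In flies, a sleep change attributed to brain neurons can probably arise from nerve cord cells carrying the same genetic driver.

Your gate can include Ly49+ regulatory cells, which appear to survive T-bet deletion and so mask virtual memory loss. Results elsewhere are mixed, and you should check by splitting on Ly49 if you ever study that gene.

But both populations need Eomes, and your students are describing the whole compartment, which is exactly what the conventional gate measures. Use your ordinary panel, apply the same gates to both groups, and expect the compartment to shrink after deletion.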